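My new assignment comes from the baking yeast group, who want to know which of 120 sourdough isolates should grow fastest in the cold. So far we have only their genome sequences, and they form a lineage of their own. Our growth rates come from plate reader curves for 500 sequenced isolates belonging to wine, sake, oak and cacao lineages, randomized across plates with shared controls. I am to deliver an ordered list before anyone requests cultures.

The key step is to fit genomic BLUP with nothing fixed except the intercept: y = μ + u + e, where Var(u) = Gσ². I will calculate the relationship matrix G from all 620 genomes, correct growth rates for plate and run without erasing lineage differences, and order the sourdough isolates by predicted u.

Although these are wells instead of field plots, I am still predicting into an unmeasured population. Fixing lineage would absorb contrasts that may reveal the effects of alleles varying among sourdough isolates, which usually costs accuracy. Fixing principal components risks a rarer but larger failure when their unshrunk slopes are extended to a distant lineage.

Results elsewhere conflict, so I need to verify this for yeast. Random folds would mask the problem by keeping every measured lineage in training. Instead, I will set aside each lineage whole, compare the models' correlations within it, and note both typical and worst losses. Only a dependable gain justifies switching.

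Before sending the list, I will subtract the top components from G and add a warning if the sourdough isolates retain few connections to the measured ones.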